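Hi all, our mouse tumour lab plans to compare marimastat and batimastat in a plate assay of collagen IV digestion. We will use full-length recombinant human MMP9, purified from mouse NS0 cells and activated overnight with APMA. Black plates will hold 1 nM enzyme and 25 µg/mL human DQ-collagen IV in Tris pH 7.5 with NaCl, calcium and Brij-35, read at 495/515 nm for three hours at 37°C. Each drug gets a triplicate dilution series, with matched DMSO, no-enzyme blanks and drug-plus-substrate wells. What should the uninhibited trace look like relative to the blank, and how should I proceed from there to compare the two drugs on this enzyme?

Your uninhibited wells should start near the no-enzyme blank and climb steadily above it as cleavage relieves fluorescein quenching. The blank will have appreciable fluorescence but should stay fairly flat. MMP9 digests collagen IV more slowly than gelatin, so expect a modest rise, possibly bending late in the run. Much of it may come from partly unfolded regions of the labelled collagen, which limits claims about intact basement membrane but affects both drugs equally.

The enzyme preparation is also common to both series. A mammalian host could contribute a little TIMP, and APMA activation may be incomplete, but either would mainly lower the active enzyme concentration in all wells. Residual APMA should be heavily diluted on the way to 1 nM enzyme, and it is present in your uninhibited reference too.

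What differs between the drugs is mostly physical. Batimastat is much less soluble than marimastat, but both inhibit MMP9 at low nanomolar concentrations, far below where precipitation should matter, and Brij-35 limits losses to plastic. Matched DMSO covers solvent effects, while your drug-plus-substrate wells reveal fluorescence or quenching. Neither hydroxamate can deplete the calcium at these doses.

Their potency does approach your enzyme concentration. With 1 nM enzyme, titration sets an IC50 floor of about 0.5 nM. From memory, both IC50 values are a few nanomolar, so depletion would compress a difference slightly without reversing it. A near tie would be a plausible result.

I see no risk here that warrants changing the design, so go ahead as planned. Subtract the matching blanks, take slopes over the same linear interval, divide by the DMSO control slope, and fit each dilution series. Compare the IC50 values with their confidence intervals, reporting them as potencies under these assay conditions.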